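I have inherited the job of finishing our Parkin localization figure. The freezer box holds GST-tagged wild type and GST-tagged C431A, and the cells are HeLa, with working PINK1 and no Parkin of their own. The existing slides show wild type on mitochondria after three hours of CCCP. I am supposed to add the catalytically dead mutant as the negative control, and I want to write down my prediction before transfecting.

I should expect this mutant on mitochondria too. GST dimerizes, so a molecule docking on scarce phospho-ubiquitin probably brings another, bypassing the ubiquitination feedback that HA-Parkin needs. My negative control should therefore be HA-C431A. I will compare wild type and mutant with both tags, adding GST-C431A/A320R, which should lose docking and stay cytosolic. That also checks an effect known from only one overexpression system. If we later want fleeting E2 partners, I can exploit the same multivalency, pairing oligomeric Ash-Parkin C431A with E2s fused to tetrameric Azami-Green to trap them in foci.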